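A lipid analyst naturally assumes that dimethyl disulfide and iodine will add across a double bond and mark its position. With an acetate next door, however, they mostly replace the acetate, and one compound yields two isomers.

A crystallographer likewise expects a kinase to phosphorylate a chosen peptide motif. It probably can also modify the linker joining that peptide to its partner protein, letting the linker bind instead. In both cases, a trusted reagent appears to find a second target.

**Exercise.**

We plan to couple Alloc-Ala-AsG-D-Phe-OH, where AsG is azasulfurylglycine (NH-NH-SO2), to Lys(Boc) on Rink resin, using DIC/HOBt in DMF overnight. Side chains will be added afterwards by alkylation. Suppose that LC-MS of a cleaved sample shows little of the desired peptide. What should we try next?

**Solution.** Activation is aimed at one group in a molecule containing another reactive unit. Such molecules can be diverted into related products, so poor yield needn't mean slow reaction. This fragment can break apart and attach mainly Alloc-Ala, probably through deprotonation of its sulfonyl-bound hydrazide nitrogen. Recoupling cannot rescue those chains. Look for a product 241 Da below the target.

Then mask that nitrogen before activation. Treat the tripeptide tert-butyl ester with Fmoc-OSu (1.2 equivalents) and sodium carbonate (1.4) in aqueous dioxane. Cleave the ester with 1:1 TFA/dichloromethane, and couple for 18 hours with acid, DIC and HOBt (1.25 equivalents each). Cap, remove Fmoc with piperidine, and alkylate with Alloc still in place.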